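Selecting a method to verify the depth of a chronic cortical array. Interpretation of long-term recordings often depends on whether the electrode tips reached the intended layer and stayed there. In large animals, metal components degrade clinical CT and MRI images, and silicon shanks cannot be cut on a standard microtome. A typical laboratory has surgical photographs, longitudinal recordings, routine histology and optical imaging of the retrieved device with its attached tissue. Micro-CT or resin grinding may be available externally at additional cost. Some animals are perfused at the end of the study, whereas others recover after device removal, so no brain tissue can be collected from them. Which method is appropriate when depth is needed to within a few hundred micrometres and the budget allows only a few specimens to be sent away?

Use serial histology of the electrode tracks in perfused animals, and spend the external budget on micro-CT of two or three blocks with the array still in place to validate it. Histology identifies the layer and can usually meet this tolerance, while micro-CT shows the undisturbed geometry and leaves the specimen available for sectioning.

Perfuse and postfix for 24 to 48 hours before withdrawing the array along its axis, so that the tracks hold their shape. Cut frozen sections at 40 to 50 micrometres parallel to the shanks, keep every section, and alternate Nissl and GFAP stains. Follow each track to its end, since an oblique cut makes it look shallow. Measure the corners and centre to capture tilt, and correct for shrinkage using the known electrode pitch. Report depth from the cortical surface, with overlying fibrous tissue measured separately.

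For micro-CT, trim away the connector and screws without pulling on the cable, and request voxels of about 10 to 20 micrometres with iodine contrast. Test a spare array first, as metal contacts can still cause streaks. Choose specimens spanning good and poor seating. Resin grinding is the fallback if artefacts hide the tips or removal would destroy the tracks, but it consumes the block and yields few sections.

In animals that recover, depth can only be estimated. Take scaled side views at implantation and before removal, then subtract the gap between base and cortex, including any fibrous tissue, from the shank length. Do the same in the perfused animals to measure the error, and claim the required accuracy only if that comparison supports it.

Tissue on a retrieved device is an unreliable depth marker because it tears and slides during removal. Recordings help to date possible movement, but stable units show only that the tips were near neurons, so reserve firm layer assignments for animals with histology.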